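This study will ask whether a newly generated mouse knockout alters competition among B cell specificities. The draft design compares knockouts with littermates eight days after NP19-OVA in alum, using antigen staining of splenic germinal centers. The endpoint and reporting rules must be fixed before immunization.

NP19-OVA nearly excludes OVA binders from these germinal centers, which can conceal altered competition. A null result would justify writing "no difference was detected with NP19-OVA," but "the gene does not affect competition" would overreach.

Our endpoint will be each mouse's ratio of NP-PE binders to OVA-tetramer binders under lighter conjugates that admit both populations. Knockout shifts toward NP with NP-favoring NP9-OVA and toward OVA with OVA-favoring NP3-OVA will support exaggerated dominance. We will replace the NP19 arm with these two.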